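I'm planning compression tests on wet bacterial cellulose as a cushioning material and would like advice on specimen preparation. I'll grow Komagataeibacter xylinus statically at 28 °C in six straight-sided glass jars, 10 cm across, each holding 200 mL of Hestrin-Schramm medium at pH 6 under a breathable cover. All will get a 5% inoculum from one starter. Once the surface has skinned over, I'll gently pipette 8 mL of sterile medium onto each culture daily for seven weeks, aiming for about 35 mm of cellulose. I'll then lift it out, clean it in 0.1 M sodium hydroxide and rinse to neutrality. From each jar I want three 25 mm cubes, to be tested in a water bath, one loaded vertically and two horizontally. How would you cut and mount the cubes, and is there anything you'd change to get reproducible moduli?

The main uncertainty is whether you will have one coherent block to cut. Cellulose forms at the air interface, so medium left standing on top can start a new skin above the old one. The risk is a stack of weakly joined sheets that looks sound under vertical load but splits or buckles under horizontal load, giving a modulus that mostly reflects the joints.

That makes it worth asking what keeps the old skin at the surface through seven weeks of additions. In your jars it simply floats. A feed of 1 mm sounds harmless, and it took experiments, so far limited, to suggest otherwise: the increasingly heavy mat tends to be submerged, and a separate sheet starts every two or three days. The same evidence supplies the fix, which is a stainless mesh that the first pellicle can grow into. An aperture around 1 mm suits this, since much finer mesh fails to anchor and coarser mesh wastes cellulose at harvest.

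I would secure that mesh level with the initial meniscus in all six jars and keep your feeding schedule. Watch from the side for liquid between layers, which would call for checking the attachment.

After peeling and washing, draw a long wet blade through a guide to cut central cubes, recording the growth direction. Seat them submerged at barely detectable contact and use one slow loading rate for every cube.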